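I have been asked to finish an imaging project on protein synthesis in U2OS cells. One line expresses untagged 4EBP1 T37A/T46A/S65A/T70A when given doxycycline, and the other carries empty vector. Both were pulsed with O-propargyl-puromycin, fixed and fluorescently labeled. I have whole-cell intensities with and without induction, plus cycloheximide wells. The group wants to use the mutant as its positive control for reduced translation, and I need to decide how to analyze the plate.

This mutant can repress translation without being wholly independent of mTORC1. The distinction matters when 4EBP1 and eIF4E carry multimerizing tags and the mutant is supposed to define maximal puncta, because Torin1 can raise that signal further. Labs differ on this, so I would test it in any such reporter.

My protein is untagged, though, and I am measuring new protein synthesis. I only need it to lower translation, so I will keep it. I will subtract the cycloheximide background, divide induced by uninduced intensity, and compare that ratio with empty vector.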